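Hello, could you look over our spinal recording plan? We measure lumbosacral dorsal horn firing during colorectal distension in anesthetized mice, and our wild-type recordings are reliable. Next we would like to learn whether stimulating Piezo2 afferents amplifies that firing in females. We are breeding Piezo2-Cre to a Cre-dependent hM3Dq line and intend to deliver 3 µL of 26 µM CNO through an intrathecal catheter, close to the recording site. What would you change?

Your spikes arise from colonic input, but intrathecal CNO can spread to other receptor-bearing afferents, possibly including those serving the lungs. That dose causes dyspnea in females of your cross, and lowering systemic doses has provided no usable alternative. I would proceed this way:

1. Use Piezo2-Cre mice without the hM3Dq allele.
2. Inject their colon wall with retrograde AAV-hSyn-DIO-hM3Dq-mCherry, and wait two months.
3. Record around a 2 mg/kg intraperitoneal CNO injection, tracking respiration.
4. Add males as positive controls, because females might not sensitize.

Evidence is sparse and concerns colonic pressure, so pilot your readout.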